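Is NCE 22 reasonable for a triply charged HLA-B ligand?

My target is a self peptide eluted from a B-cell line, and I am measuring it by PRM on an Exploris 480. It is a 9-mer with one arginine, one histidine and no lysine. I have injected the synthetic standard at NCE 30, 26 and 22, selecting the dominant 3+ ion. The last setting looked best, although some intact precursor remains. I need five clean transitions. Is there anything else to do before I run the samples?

Best answer: Go lower, because you have not yet bracketed the peak. Your ion carries three charges against two basic residues (count Arg, Lys and His, but not the N-terminus). The unheld proton probably makes the backbone fragile, so the optimum could be around 15 or 16, half the default. The 2+ ion might peak ten units higher, though that is no fixed rule.

You need not give up transitions to get there. Five specific fragments can be intense in the mid-teens, whereas driving off the remaining precursor can cost you the longest ones.

Infuse the standard and run each charge state from 4 to 42 in two-unit steps, taking five scans per step in random order. Ignore precursor-derived peaks and anything under three residues. Average, rank, and take the energy with the largest absolute signal for fragment number five, checking that it drops off either side. Call it a clear win if it beats NCE 30 by at least 1.5-fold with p below 0.05 by one-sided Welch's test. Finally, reconfirm the dominant charge by LC-MS and record a new reference spectrum at that energy.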